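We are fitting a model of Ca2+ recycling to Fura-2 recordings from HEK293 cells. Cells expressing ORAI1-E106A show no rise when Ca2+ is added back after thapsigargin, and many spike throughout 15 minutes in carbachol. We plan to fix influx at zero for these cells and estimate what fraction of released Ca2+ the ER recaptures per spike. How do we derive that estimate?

The zero comes from a thapsigargin add-back, but it is being applied to oscillations, which may need very little influx.

Let each spike release an amount R, of which a fraction r is recaptured and the rest extruded. With mean influx J and spike interval T, the store changes per cycle by

ΔS = JT − (1 − r)R.

Steady spiking gives r = 1 − JT/R. Fixing J at zero therefore forces perfect recapture, whatever the truth. Yet an influx of only (1 − r)R/T would balance the losses, and pumps could clear that trickle without a visible Fura-2 rise. A pore mutant can thus flatten the add-back while only partly inhibiting spiking. This influx is inferred rather than measured, and persistence varies with mutant and cell type, so test it before fitting.

1. Record control, mutant and zero-entry cells side by side in 2 mM Ca2+. Use ORAI triple knockouts or 5 µM Gd3+ as the zero reference. Titrate carbachol until most controls oscillate, and compare cells with similar mutant expression.
2. Give mutant cells 5 µM Gd3+. This is the deciding step: if spiking stops, J was probably above zero. Triple knockouts should show no further inhibition.
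3. Finish recordings with thapsigargin to relate each cell's spiking to its maximal entry.
4. Score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the initial peak for five minutes) or nonresponding (at most one spike). Report fractions per coverslip and frequency among oscillators, since reduced entry can turn plateaus into oscillations.
5. If cells run down, repeat in 1 mM Gd3+, which also blocks extrusion. Restored spiking indicates intact release and reuptake.

Set J = 0 only for the zero reference, where ΔS = −(1 − r)R, and use its rundown to constrain r. Leave J free for the mutant.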